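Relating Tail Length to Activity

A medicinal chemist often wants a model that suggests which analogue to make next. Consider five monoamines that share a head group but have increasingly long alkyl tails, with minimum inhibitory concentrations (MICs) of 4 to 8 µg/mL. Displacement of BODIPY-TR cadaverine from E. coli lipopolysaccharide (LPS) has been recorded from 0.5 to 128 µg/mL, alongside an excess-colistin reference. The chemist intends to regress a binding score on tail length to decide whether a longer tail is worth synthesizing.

The regression depends above all on where the score is read. The top dose looks like a natural measure of full binding, yet such amines can give a large response at a quarter of the MIC and lose signal from around twice the MIC. Freed probe probably gathers in micelles of amine and LPS and quenches itself. If longer tails bring this on sooner, the model could wrongly advise shortening the tail.

First convert each reading F to 100 × (F − F0)/(Fref − F0), where F0 is LPS plus probe and Fref is the colistin reference. Plot these values against molar concentration. Flag and report any fall larger than replicate error, and omit those points from fitting. Then choose one molar concentration at which all five curves are still ascending, probably below their MICs, and regress the responses there on tail length. Peak height is no substitute, because a peak does not establish saturation.

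The micelle explanation is untested and the turning point may vary with lipophilicity, so inspect every analogue's curve before committing to a synthesis.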